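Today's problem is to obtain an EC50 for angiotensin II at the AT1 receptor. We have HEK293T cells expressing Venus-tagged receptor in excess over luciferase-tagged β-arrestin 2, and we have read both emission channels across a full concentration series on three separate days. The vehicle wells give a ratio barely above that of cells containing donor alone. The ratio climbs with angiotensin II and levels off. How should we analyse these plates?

Excess receptor causes trouble when enough of it is spontaneously active to recruit arrestin before we add anything. That happens with highly expressed P2Y1, where the resting signal is high and an agonist has little room to raise it. There we would dilute receptor DNA widely and use agonist and inverse agonist responses to pick a level.

Now look at our vehicle wells. They sit almost at the donor-only value, so there is no appreciable resting recruitment to conceal a response. We can keep this transfection and analyse it in the ordinary way.

For each well, divide acceptor emission by donor emission, then subtract that plate's mean vehicle ratio. Plot the resulting ΔBRET against the logarithm of angiotensin II concentration. Fit a four-parameter logistic curve to obtain the bottom, top, slope and log EC50, and check that the points define both plateaus. Fit each day separately, average the three log EC50 values, and convert the mean and its confidence limits back to concentrations. Report that as the potency for arrestin recruitment under these conditions.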